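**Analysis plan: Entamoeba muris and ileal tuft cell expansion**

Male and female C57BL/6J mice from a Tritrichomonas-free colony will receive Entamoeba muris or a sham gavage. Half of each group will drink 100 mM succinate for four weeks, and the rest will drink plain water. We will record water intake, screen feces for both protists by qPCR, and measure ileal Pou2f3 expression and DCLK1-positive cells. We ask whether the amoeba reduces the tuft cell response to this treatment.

Groups will be compared directly. Cecal Tritrichomonas measurements would be necessary if that protist supplied the stimulus, since a competitor can lower its cecal burden, with a weaker tuft response, while fecal copies look unchanged. These mice carry no Tritrichomonas and get their stimulus from the water bottle, so there is no such burden to adjust for. Fecal qPCR will simply confirm infection status. We will fit each outcome against succinate, amoeba, their interaction and sex, accounting for cage. The interaction tests for reduced responsiveness, although this high dose could mask partial inhibition.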